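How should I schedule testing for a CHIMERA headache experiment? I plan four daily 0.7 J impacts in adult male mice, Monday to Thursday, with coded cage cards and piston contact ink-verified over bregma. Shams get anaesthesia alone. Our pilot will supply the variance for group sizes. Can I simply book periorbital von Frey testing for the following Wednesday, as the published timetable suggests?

Best answer: Tester bias would be the common objection, but your coded cards allow blind scoring.

Borrowing a timetable does assume that you'll induce the same condition. That can fail when an equal dose arrives somewhere else, leaving the general response intact and the specific one missing. In this model, hits about 5 mm ahead of bregma delay righting just as well, yet leave facial thresholds near sham. Matching energy, count and righting could therefore have you booking tests with little to detect.

That failure requires a different contact point, and yours is verified over bregma. Your animals, energy and schedule also match the conditions under which allodynia develops. Book the Wednesday, six days after the last impact, and expect a clear drop relative to sham. Size the groups from your pilot as planned, and interleave sham and injured mice through the session.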